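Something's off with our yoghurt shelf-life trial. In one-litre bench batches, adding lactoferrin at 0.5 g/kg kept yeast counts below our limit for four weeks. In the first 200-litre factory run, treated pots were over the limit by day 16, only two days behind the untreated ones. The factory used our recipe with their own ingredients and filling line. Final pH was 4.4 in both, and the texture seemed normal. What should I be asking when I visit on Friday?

Ask first when the lactoferrin went in. My best bet is that it was added before the milk's heat treatment, since the usual 85 to 95 °C largely inactivates it. Check the batch record, including the weight added (about 100 g) and how it was dissolved. If it was heated, add it as a filter-sterilised solution after cooling.

Next, ask about yeast from the filler, pots and any fruit, because a heavier load or tougher species can overwhelm lactoferrin. Compare starting counts and when the untreated pots failed in each trial. Much earlier failure at the factory points to hygiene or warmer storage, so get the cleaning and temperature logs.

Then check the ingredient specifications for iron fortification and, if they bought their own lactoferrin, its supplier, lot, purity and iron saturation. You want unfortified ingredients and the same product you used. Even at similar iron saturation, a purer lactoferrin can be much weaker against yeast in culture, possibly because it has fewer antifungal fragments. Yoghurt may behave differently, so compare both powders in bench batches, and check for fragments by SDS-PAGE if theirs is weaker.

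Take sterile containers and a cool box, and bring back their ingredients, plus yoghurt from before and after the filler. Split each yoghurt sample, add your lactoferrin to half, and follow the counts. Protection in both implicates their lactoferrin or its handling, while protection only before the filler implicates the line. If neither is protected, swap their ingredients into bench batches one at a time. Should those all hold, challenge your recipe with yeast from a failed pot, as a tolerant strain may call for a protective culture.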